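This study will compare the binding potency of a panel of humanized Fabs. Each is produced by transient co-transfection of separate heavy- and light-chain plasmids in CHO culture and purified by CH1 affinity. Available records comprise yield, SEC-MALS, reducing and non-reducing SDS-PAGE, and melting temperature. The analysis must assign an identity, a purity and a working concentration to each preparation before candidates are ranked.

**Primary identity test.** Every preparation will undergo non-reduced intact LC-MS. Peaks will be assigned against predicted masses for light–light, Fd–light and Fd–Fd, where Fd is VH-CH1. Predictions will include modifications and a loss of 2 Da per disulfide.

**Rationale.** Depending on sequence, a heavy chain can evade BiP retention and be secreted as a disulfide-linked homodimer alongside Fab. It resembles Fab in capture, size, gel pattern and thermal stability, so the existing records cannot show which predominates. Because it is not expected to bind antigen, it could make a good candidate rank poorly.

**Quantification.** Reduced chains will be resolved to give a calibrated molar Fd:light ratio, R. Where Fab and Fd–Fd are the only species, the homodimer fraction will be calculated as (R−1)/(R+1). Heavy-chain-only transfections will identify susceptible sequences and supply standards, but will not estimate batch purity. No prevalence will be assumed, since none is established.

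**Decision rule.** Affected candidates will be remade with additional light-chain plasmid and ranked only after intact mass and binding have been measured again.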